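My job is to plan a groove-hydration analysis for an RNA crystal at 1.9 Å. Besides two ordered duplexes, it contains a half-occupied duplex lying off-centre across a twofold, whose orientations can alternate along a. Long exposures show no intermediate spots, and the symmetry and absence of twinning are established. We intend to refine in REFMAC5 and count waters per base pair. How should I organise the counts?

A missed longer repeat would be the usual concern, but the long exposures dispose of that.

My difficulty is counting small objects in a picture made of two overlaid arrangements. Part of either arrangement can masquerade as a small object belonging to the other. Here the mate's atoms could look like groove waters, while covering genuine ones, so my counts could err either way.

A temporary supercell should help, although its success at my resolution and occupancy is uncertain. I'll treat my case as a trial.

I'll double a, confirm that the operators give alternating orientations without clashes, and set everything to full occupancy. I'll reindex as (2h, k, l) and extend the existing free-R flags to unmeasured reflections, letting REFMAC5 calculate the absent terms that separate the duplexes. The translated ordered duplexes must stay identical. Since half the terms will be model-derived, I'll test the map with a deliberately wrong base, which should remain recognisably wrong. If it does, I'll assign waters by their contacts. Counting and deposition come after collapsing to the true cell, restoring 0.5 for that duplex and its solvent, and checking R-free and difference density.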